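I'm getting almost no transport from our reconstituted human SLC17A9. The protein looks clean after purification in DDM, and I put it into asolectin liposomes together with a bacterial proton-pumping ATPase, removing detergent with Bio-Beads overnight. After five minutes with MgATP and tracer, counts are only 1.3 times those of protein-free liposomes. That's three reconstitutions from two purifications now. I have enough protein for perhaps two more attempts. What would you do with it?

I'd bypass the ATPase and drive uptake with a valinomycin potassium diffusion potential, since poor energisation is the likeliest fault.

1. Rehearse without SLC17A9. Prepare sodium acetate liposomes, dilute into 150 mM potassium acetate with 2 µM valinomycin, and confirm an inside-positive potential with oxonol V. If it collapses, suspect residual DDM and add fresh Bio-Bead changes.

2. Reconstitute one portion. Assay with 100 µM labelled ATP and about 4 mM chloride, which VNUT needs for activation. Sample at one, two and five minutes, including controls without valinomycin and with 2 µM DIDS. Float an aliquot to check incorporation.

3. If that works, replicate with the last portion. Otherwise, use it for rapid freeze-thaw and dilution into preformed liposomes, since a night in detergent may inactivate the transporter.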